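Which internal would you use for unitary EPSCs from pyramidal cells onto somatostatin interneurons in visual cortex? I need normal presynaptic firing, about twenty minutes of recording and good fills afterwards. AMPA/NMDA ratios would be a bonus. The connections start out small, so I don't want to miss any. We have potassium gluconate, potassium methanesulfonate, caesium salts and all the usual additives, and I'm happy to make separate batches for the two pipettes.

I'd use potassium gluconate with low EGTA in both pipettes for the main dataset. It preserves presynaptic firing, lets you check the interneuron's firing pattern, and is fine for AMPA EPSCs at −70 mV.

A good recipe is, in mM, 130 potassium gluconate, 4 KCl, 10 HEPES, 10 sodium phosphocreatine, 4 MgATP, 0.3 NaGTP and 0.1 EGTA, with 0.2 to 0.3% biocytin. Adjust to pH 7.3 with KOH and about 290 mOsm. Keep presynaptic EGTA low, because millimolar amounts can reduce release and facilitation at this synapse. Potassium methanesulfonate is a reasonable substitute if gluconate gives you trouble with access.

For finding connections, the stimulus matters more than the salt. These synapses often fail on the first spike and facilitate strongly, so test with 8 to 10 spikes at 40 to 50 Hz, every 10 to 15 seconds. Average at least 20 to 30 sweeps and inspect the late responses before calling a pair unconnected. Use 2 mM external calcium and 1 mM magnesium at 32 to 34 °C, and keep approach pressure low, since spilled internal can depress release. If connections are still unexpectedly scarce, interleave slices with ATP and GTP left out of both pipettes, watching for rundown. Spilled nucleotides may mask excitatory connections, but that's uncertain at this synapse, so start with them in.

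For AMPA/NMDA ratios, do a separate subset with postsynaptic caesium. Replace the potassium salts with caesium methanesulfonate and CsCl, adjust with CsOH, and add 2 to 5 mM QX-314 and 0.1 mM spermine. You lose the firing pattern, so you'll need a genetic label or morphology for identification. Patch the interneuron first and let any spill clear, since caesium can broaden presynaptic spikes. Measure AMPA at −70 mV and NMDA at +40 mV, about 50 ms after the last spike. The NMDA current may be small and will summate across the train, so comparing the same train before and after AP5 is cleaner if the pair lasts.

Twenty minutes is enough for good fills. Withdraw slowly until the membrane reseals, leave the slice for another 10 to 15 minutes, and fix overnight in 4% paraformaldehyde, noting its orientation.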